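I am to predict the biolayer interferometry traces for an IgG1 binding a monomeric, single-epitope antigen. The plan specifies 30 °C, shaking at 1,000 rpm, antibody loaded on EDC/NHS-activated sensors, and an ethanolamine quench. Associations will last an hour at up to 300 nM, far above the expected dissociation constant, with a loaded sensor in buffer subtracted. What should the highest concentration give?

Avidity is the obvious worry with a two-armed antibody, but this antigen cannot bridge the arms.

I also notice a deposited layer facing a long bath in something new. Aerogel implant sections can float off slides during staining, leaving gaps that look like resorption. Could my layer disappear too? That requires an attachment weak enough to give way. Protein A provides one: certain antibodies leave it faster after binding antigen, unseen by the buffer reference, and the loss offsets binding to produce a false plateau.

Here, though, EDC/NHS activation joins the antibody to the sensor through amide bonds. There is no capture interaction for antigen to loosen. I expect a rise to a sustained plateau near saturation, and I'll subtract the reference and fit the curves as planned.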